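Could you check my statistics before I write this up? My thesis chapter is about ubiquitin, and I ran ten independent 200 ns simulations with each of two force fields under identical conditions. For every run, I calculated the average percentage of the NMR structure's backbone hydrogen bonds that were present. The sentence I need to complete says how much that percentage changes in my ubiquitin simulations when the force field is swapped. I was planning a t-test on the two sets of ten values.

Your t-test is suitable. Replicate error bars become misleading when someone uses one protein to claim that a force field is better for proteins generally. That claim has to contend with differences between proteins and trade-offs between metrics, so it takes dozens of systems and a mixed-effects model. Your sentence concerns one quantity in ubiquitin under one protocol, and your independent runs sample exactly the variation that matters.

You also have no need to merge trajectories. That matters for NOE violations, which involve nonlinear distance averaging followed by a threshold. Your percentage is an ordinary average over frames, so equal-length runs give the same mean whether you combine them before or after calculating it.

Discard the same equilibration period throughout, keep one value per run and plot all twenty to spot any unfolding. Calculate the difference in means and its standard error, SE = √(s₁²/10 + s₂²/10), where s₁ and s₂ are the standard deviations across runs. Use Welch's test, and put the difference in percentage points, its confidence interval and the run length in your sentence.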